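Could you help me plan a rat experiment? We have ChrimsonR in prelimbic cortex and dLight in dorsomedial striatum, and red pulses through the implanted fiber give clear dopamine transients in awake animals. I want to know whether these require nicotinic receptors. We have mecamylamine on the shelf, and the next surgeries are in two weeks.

Implant optofluid cannulas in those surgeries so you can infuse where you stimulate and record. In mice, even 10 mg/kg of systemic mecamylamine can spare this response while strongly suppressing sensory-evoked dopamine, so injections could mislead you.

Record a baseline, infuse 2 µg/µL mecamylamine at 0.06 µL/min for ten minutes, and record again. Give the same rats saline on another day, counterbalancing the order, and compare the percentage of the baseline peak remaining. Local block removes somewhat over half in mice, but these settings need piloting in rats.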